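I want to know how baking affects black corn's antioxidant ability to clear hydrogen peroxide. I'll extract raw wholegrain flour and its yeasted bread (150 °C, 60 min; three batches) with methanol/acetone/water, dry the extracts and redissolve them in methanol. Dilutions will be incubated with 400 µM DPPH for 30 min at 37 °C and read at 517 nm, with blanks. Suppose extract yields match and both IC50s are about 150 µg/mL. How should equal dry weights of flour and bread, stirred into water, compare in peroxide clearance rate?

Consider what a peroxide molecule meets in each suspension. Raw wholegrain flour contains germ and aleurone whose enzymes have survived in the dry seed. Within minutes of wetting, catalase is splitting peroxide into water and oxygen, and peroxidases are using it to oxidise phenolics. Each enzyme molecule does this over and over. The anthocyanins and other phenolics also react with peroxide directly, but slowly without a catalyst.

Now follow those enzymes into bread. They hydrate in the dough and are joined by yeast catalase, then spend an hour in the oven, where the moist crumb approaches 100 °C. Catalase unfolds, and most of the more heat-tolerant peroxidase goes too. Peroxide added to that bread meets mainly surviving phenolics, Maillard products and trace metals.

Your assay cannot see this loss. In methanol and acetone, the flour's enzymes largely precipitate and stay with the discarded solids. Any that carry over are dried, put into methanol and offered DPPH, with no peroxide to act on. Matching yields and IC50s therefore tell you that the extractable small molecules have similar DPPH-reducing capacity, after the extraction has removed the main difference between the samples.

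For the peroxide rates to match, the flour's enzymes would have to contribute little beside that slow direct chemistry. This could happen with heat-treated or badly aged flour, but it is unlikely for raw wholegrain. Baking may release bound phenolics and create new reductants, though hardly enough to replace catalytic turnover.

I would expect the flour to clear peroxide much faster than the bread, plausibly by tenfold or more as a rough estimate, although the IC50s cannot give you the ratio. Measure peroxide loss directly over the first few minutes in equal dry-weight suspensions at matched pH, with sample blanks for the pigment. Include a boiled and cooled flour suspension, which should drop towards the bread's rate if enzymes account for the difference.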